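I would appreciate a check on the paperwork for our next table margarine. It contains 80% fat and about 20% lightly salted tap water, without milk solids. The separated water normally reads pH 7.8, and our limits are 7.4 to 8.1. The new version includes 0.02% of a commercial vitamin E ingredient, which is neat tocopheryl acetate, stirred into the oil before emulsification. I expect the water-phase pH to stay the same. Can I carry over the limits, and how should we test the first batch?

Yes, carry over the limits and expect about pH 7.8.

An additive can upset this kind of prediction when it is a water-soluble blend whose named active compound makes up only a small part of the product. Some green tea powders, for example, are much more acidic than their catechins suggest, possibly because acid is added to preserve them. Your ingredient is neat tocopheryl acetate. It has no accompanying blend to account for, and it is a neutral ester that stays in the fat. Reasoning from the named compound is therefore sound, and your normal release test is enough.

1. Record the pH of the salted process water on the day of manufacture. The water supply sets the pH in this recipe, so this is your best prediction for the batch.

2. Add the vitamin to the oil at 0.2 g per kilogram of finished margarine, and process as usual. No pH adjustment is needed.

3. Take a representative sample and melt it in a covered vessel at 80 °C until the fat and water separate. Keep to your usual heating time, because loss of carbon dioxide can shift the pH of tap water.

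4. Draw off the lower, aqueous layer with a clean pipette. Avoid carrying over fat, which coats the electrode and slows its response.

5. Let the sample cool to room temperature. Meanwhile, calibrate the meter with pH 7 and pH 10 buffers, which bracket your expected value.

6. Wait for a steady reading, record it with the temperature, and compare it with your existing range of 7.4 to 8.1. Clean the electrode before the next sample.

On the change form, state that the new ingredient is a neutral, oil-soluble compound and that the composition of the water phase is unchanged.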